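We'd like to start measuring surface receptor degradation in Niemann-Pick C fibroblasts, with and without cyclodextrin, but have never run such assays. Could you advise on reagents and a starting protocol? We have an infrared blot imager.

Start with EGF-induced EGFR degradation, which works with the endogenous receptor in fibroblasts and suits your imager, then add a receptor with a different entry route. You'll need recombinant EGF, cycloheximide, bafilomycin A1, 2-hydroxypropyl-beta-cyclodextrin, filipin, a total EGFR antibody, infrared secondaries, a total protein stain and low-fluorescence PVDF. Avoid methyl-beta-cyclodextrin initially, as it strips membrane cholesterol more aggressively.

1. Seed patient and healthy fibroblasts at similar passage in six-well plates, one well per time point, aiming for 80% confluence at harvest.
2. Treat both with 300 µM cyclodextrin or vehicle for 24 to 48 hours. Stain parallel coverslips with filipin to confirm that stored cholesterol falls.
3. Wash and serum-starve for about four hours to build up surface receptor. Long starvation removes the LDL supply and can weaken the storage phenotype.
4. Add 25 µg/mL cycloheximide for the final hour and throughout the chase to stop new synthesis. Give one extra well 100 nM bafilomycin too, and harvest it at the last time point to confirm that loss is lysosomal.
5. Add 100 ng/mL EGF and collect at 0, 30, 60, 120 and 240 minutes. Include a 240-minute well without EGF.
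6. Rinse in ice-cold PBS and scrape into about 80 µL RIPA with protease inhibitors. Run 15 to 20 µg on an 8% gel and wet-transfer, since EGFR is about 175 kDa.
7. Normalise to total protein, then to each condition's time zero, and compare curves across three independent experiments.

Pilot the healthy line first, including a lysate dilution series to check linearity. Expect substantial loss by two hours, and shift the time points if needed. Any NPC delay may be modest, so use two or three donors per group if possible.

Storage can impair one receptor's degradation and spare another's, so EGFR alone could miss both a defect and its rescue. Whether this happens in NPC fibroblasts is uncertain, but you can check with the lipid raft protein CAR (coxsackievirus and adenovirus receptor). Blot for it first, as fibroblasts often express little. Bind 200 ng/mL canine adenovirus type 2 fibre knob for 15 minutes at 4°C, switch to ligand-free medium at 37°C and collect at 0, 30 and 120 minutes, adjusting until healthy cells show clear loss.

If you find a delay, staining for the receptor with EEA1 and LAMP1 helps locate the hold-up. For receptors without a convenient ligand, or to follow strictly the surface pool, label with sulfo-NHS-biotin on ice, chase at 37°C and blot streptavidin pull-downs.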